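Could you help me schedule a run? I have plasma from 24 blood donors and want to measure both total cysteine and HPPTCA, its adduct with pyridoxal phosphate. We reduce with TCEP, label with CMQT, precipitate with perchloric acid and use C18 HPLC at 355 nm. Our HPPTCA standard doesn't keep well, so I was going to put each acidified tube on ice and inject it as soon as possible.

That schedule would miss much of your HPPTCA. Cysteine is labelled within minutes, but HPPTCA reacts with leftover CMQT only after acidification, probably as its ring opens. Its peak grows for about five hours at room temperature and then holds for at least 48 hours. Cysteine barely changes, so it gives no warning.

Prepare donors and calibrators alike:

1. Mix 50 µL plasma, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M TCEP. Wait 15 minutes.
2. Add 10 µL of 0.1 M CMQT and wait five minutes.
3. Add 10 µL of 3 M perchloric acid and leave for five hours at room temperature. Do not chill, neutralize or remove CMQT.
4. Spin at 12,000 × g for ten minutes at 4 °C, then queue the supernatants at room temperature.

These timings come from one laboratory, so first inject one preparation hourly and again the next day to locate your plateau. Save the haste for your unlabelled stock, which should spend at most four hours at 4 °C in darkness.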